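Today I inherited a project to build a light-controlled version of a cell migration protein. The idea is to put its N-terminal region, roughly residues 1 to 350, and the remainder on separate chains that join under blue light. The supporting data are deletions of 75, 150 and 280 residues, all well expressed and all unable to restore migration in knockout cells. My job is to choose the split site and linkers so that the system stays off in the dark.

I must first test the remainder with the entire N-terminal region gone. That is what the cells will contain in the dark, and nobody has assayed it. The existing mutants all keep a piece of the region, which could misfold, misdirect the protein or inhibit it without changing expression. If so, a clean split could restore activity and leave my switch permanently on.

Here is my order of work.

1. I will estimate the boundary from a structure prediction and an alignment, and mark the old cuts. Cuts through a fold worry me more than cuts in a disordered stretch.
2. I will make remainders starting near 340, 355 and 370, since one badly placed endpoint could mislead me.
3. I will express the N-terminal piece alone too, because both halves need to be inactive separately.
4. I will check abundance and localization, but measure migration even for proteins that appear misplaced.
5. I will calculate rescue as 100 × (mutant − knockout) / (wild type − knockout) and plot it against endpoint, watching for an upturn. The assay needs to detect a small fraction of normal rescue, because that much leak could spoil the switch.
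6. I will confirm any upturn in independent cell lines.
7. I will coexpress the inactive mutants with wild type. Inhibition would suggest a dominant-negative product, although a lack of inhibition would still allow a remnant to disable its own molecule.

I have no good estimate of how often activity recovers, so these constructs have to decide it. If a remainder works, the region is dispensable in this assay and I need a different split. If all are abundant but inactive, and still bind a known partner, the requirement is credible in these cells. I can probe it with short alanine substitutions at conserved positions in the full-length protein and start on the linkers.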